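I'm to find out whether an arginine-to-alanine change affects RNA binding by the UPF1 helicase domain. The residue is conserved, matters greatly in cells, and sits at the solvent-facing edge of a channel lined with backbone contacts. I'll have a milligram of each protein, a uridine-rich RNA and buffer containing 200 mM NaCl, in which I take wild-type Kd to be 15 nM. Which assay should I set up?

What stands out is that I'm subtracting one small contribution from a very strong interaction. Under forcing conditions, a helpful part can seem useless because the response tops out without it. I remember that in drug-treated prostate cancer cells, androgen receptor knockdown delays stress granules, which are clumps of RNA and protein. Intense stress hides the delay, probably by making the receptor's support unnecessary.

For me, the forcing condition would be the micromolar reagents of a Coomassie pulldown. With 1.5 µM protein and 3 µM sites, a tenfold affinity loss costs only about seven percentage points before washing. I might abandon a real binding defect.

A mutant like this can give a nearly full band despite its phenotype, probably thanks to the surviving contacts and concentrations far above Kd. The evidence across labs is mixed, so I need to test that here. I'll use a gel shift with about 0.5 nM labelled RNA, titrate each protein from 1 nM to 2 µM, and fit Kd. Only then will I calculate what a pulldown ought to capture.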